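Differences can expire while an experiment is still running. I have been reading about T cell receptors, where a weak one can match a strong one after overnight stimulation because the activation marker levels off. At four hours, the stronger receptor is still visibly ahead.

Likewise, a tiny manganese injection into mouse cortex can brighten distant targets on MRI within hours, yet they fade by the next day, probably as removal overtakes supply. The mechanisms differ, but waiting costs information in both.

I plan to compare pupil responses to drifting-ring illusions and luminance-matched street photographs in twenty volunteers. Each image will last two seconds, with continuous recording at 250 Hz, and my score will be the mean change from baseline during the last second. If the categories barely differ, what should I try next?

I too would be judging a provoked response by its tail, when recovery may have narrowed the gap. That last second is my overnight incubation. Pupils can become category-specific around 350 ms, and the constriction to illusions is already easing at about one second, so I could wrongly dismiss my patterns as ineffective.

Before recruiting anyone else, I should recover the second that I was treating as light reflex. Better still, I will specify now an onset-to-offset mean and a within-person comparison of slopes over 400–650 ms, reporting the late score alongside. A dip need not be perceptual, so I will also include similar rings that look still, matched for contrast and spatial frequency.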